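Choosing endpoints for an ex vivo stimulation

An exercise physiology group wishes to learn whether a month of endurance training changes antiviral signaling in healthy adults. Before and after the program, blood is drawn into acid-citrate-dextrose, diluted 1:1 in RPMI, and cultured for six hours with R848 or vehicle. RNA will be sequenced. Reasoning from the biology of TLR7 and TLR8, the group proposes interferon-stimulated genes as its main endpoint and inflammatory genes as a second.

Predictions from receptor biology can fail in this kind of culture when the agonist is an oligonucleotide. CpG-C and ORN-8L, which induce interferon in isolated mononuclear cells, may produce chiefly IL-1/NF-κB transcription in citrated whole blood at six hours. That behavior is not seen consistently across laboratories, and anyone adding such a ligand should check it in blood and isolated cells from the same donors. R848, however, is a small molecule, and it induces both interferon and inflammatory programs under these conditions. The proposed endpoints are sound, and the work proceeds conventionally.

First, choose the concentration with a routine dose titration, confirming that both programs appear. A dose below the plateau leaves room to detect a change in either direction. Use one aliquoted lot throughout.

Second, standardize the time of collection, the interval since the last exercise session, and the delay before culture. Obtain a differential blood count, because exercise alters the mix of circulating cells.

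Third, include a recombinant IFN-α well beside the R848 and vehicle wells at every visit. It helps distinguish altered production of interferon from altered sensitivity to it.

Fourth, normalize the sequencing counts and express each gene relative to the vehicle well from the same person and visit. Use IFIT1, ISG15, MX1, and RSAD2 for the interferon set, and IL1B, IL1A, IL6, TNF, CCL3, and NFKBIA for the inflammatory set.

Fifth, summarize the sets separately. The percentage of genes induced at least twofold shows whether a program is present, while the mean log2 fold change describes its strength.

Finally, compare each participant's scores before and after training with a paired analysis. Strong inflammation alongside the interferon signature is normal for R848 and gives no reason to change the main endpoint or to isolate the cells.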